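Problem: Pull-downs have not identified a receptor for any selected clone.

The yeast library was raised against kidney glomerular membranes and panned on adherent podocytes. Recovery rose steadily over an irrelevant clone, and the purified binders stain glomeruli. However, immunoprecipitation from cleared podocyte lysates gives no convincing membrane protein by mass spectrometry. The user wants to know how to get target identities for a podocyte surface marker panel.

Possible cause: The clones may recognize extracellular matrix, much of which pellets when lysates are cleared. Glomerular preparations carry basement membrane and podocytes deposit matrix in culture, so neither enrichment nor glomerular staining demonstrates a surface target.

Check: Before changing lysis conditions, let podocytes lay down matrix for about a week. Treat briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and verify that matrix remains. Compare each clone on this plate and on live cells. If matrix binding is at background, troubleshoot the pull-down itself.

Remedy: If matrix binders dominate, restart from the pool saved before panning. Begin every round by rocking yeast on blocked podocyte matrix for two hours at 4°C in PBS with 1% BSA. Collagen is a poor substitute because it lacks most of the antigens. Move the unbound yeast and two washes onto live podocytes for two hours, wash three times, and regrow only the cell-bound yeast.

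Calculate the fraction of applied yeast recovered from each substrate. When the cell fraction is well above the matrix fraction and the irrelevant control, retest individual clones and submit only confirmed live-cell binders for mass spectrometry.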